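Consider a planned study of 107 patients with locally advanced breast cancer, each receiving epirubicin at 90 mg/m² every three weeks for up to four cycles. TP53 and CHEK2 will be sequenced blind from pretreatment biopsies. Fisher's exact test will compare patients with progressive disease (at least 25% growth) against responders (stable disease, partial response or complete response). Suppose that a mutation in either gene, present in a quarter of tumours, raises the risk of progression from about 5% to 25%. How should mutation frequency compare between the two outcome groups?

Let's put the expected counts on the board. Of 107 patients, about 27 carry a mutation and 80 do not. Progression in 25% of the first group gives us about seven patients, and 5% of the second gives four. That leaves 96 responders, about 20 of whom carry a mutation.

Now suppose we found no association despite clean sequencing controls. Working backwards, we might suspect biopsies with too few tumour cells, which would give good reads but false wild-type calls. If missed mutations were unrelated to outcome, they would dilute the contrast without reversing it, and we would have to miss a large share to obscure an effect this big. That is unlikely with bulky tumours and an ordinary histological check of tumour content.

We might also wonder whether counting stable disease as response blurs the groups. It could if the mutations merely shifted patients from shrinkage to stability, but our assumed effect is on progression itself, so the split matches the question. The likelier route to a miss is having only about eleven progressors, since moving two or three between genotypes could change the significance.

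We should therefore expect mutations in roughly 60 to 65% of patients with progressive disease and about 21% of responders. That is a threefold enrichment, with an odds ratio near six. Counts close to these would give a Fisher's p value of roughly 0.01 or less, although significance is not guaranteed and the confidence interval will be wide.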